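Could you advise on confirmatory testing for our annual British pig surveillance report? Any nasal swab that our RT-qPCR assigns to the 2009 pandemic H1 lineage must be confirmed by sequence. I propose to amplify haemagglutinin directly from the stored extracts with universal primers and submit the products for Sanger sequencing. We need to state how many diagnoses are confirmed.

Your proposal risks leaving most correct diagnoses unconfirmed. One or more universal haemagglutinin sets give no sound sequence from the majority of European pig swabs, including strong positives and pandemic H1. Expect the pan-HA-SIV pool to win back about two thirds of such failures.

Mix all four pairs, for pandemic H1, avian-derived H1, human-derived H1 and H3, so that a wrong diagnosis can show itself. Put 5 pmol of each primer into a 25 µL one-step RT-PCR containing SuperScript III and Platinum Taq. After 48°C for 30 min and 94°C for 2 min, repeat 94°C for 30 s, 55°C for 30 s and 68°C for 40 s for 45 cycles. Close with 68°C for 2 min and sequence the 180–230 bp product.

Current viruses may have drifted, so begin with about eight extracts below matrix Cq 28, covering British lineages, under both protocols with controls. Most extracts above Cq 30 will stay unreadable.

Make the pool your confirmatory test, and list swabs without sequence as typed by RT-qPCR alone.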